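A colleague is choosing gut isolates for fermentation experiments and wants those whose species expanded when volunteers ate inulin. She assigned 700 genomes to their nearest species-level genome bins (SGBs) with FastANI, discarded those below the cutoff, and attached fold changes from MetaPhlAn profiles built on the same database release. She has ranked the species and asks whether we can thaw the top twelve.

The ranking is premature. MetaPhlAn identifies organisms by marker genes and may report an entire FastANI bin under another SGB, despite the shared release. A real responder could therefore look absent or inherit another species' fold change.

She should simulate reads from several genomes per bin, covering every bin, and from each discarded genome. Each read set goes through the volunteers' exact profiling pipeline. Bins that consistently return another label take that label, mixed bins need every member tested, and discarded genomes return if MetaPhlAn assigns them. Then she can rerank and thaw.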